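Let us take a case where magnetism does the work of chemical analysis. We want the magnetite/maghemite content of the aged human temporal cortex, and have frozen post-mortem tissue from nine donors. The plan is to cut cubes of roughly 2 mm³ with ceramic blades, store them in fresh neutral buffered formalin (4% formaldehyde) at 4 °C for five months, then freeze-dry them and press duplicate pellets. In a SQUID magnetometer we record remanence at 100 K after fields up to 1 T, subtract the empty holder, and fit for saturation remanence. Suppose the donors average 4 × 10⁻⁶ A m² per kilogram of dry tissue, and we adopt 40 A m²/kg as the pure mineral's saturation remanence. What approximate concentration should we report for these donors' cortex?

I start by dividing 4 × 10⁻⁶ by 40, which gives a mass fraction of 10⁻⁷. Whether that describes the original cortex depends on what happens to a grain on its way to the magnetometer.

I picture an iron oxide crystal, tens of nanometres across, lodged in frozen tissue. The ceramic blade adds no steel. As the cube thaws, formalin reaches the grain within minutes to hours and gradually crosslinks the protein around it. Then it waits for five months. Could it dissolve? Formalin can generate formic acid, and tissue can lose iron during storage. But this solution is fresh, buffered and cold, and crystalline magnetite and maghemite dissolve extremely slowly near neutral pH without strong chelators or effective reductants. Loosely bound iron may leave, but it carries no remanence. Changing my answer twofold would require losing half the mineral, which is unlikely under these conditions.

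The grain also meets dissolved oxygen, and later air, so its surface may oxidize towards maghemite. That leaves it within the combined pool being measured, and even complete conversion would lower saturation magnetization by only roughly 15–20%. Freeze-drying and pressing then immobilize it with its lattice intact. At 100 K it holds its remanence, while ferritin cores are unblocked and contribute essentially none.

My remaining check is whether enough grains reach the instrument. One cube yields roughly 0.4 mg of dry tissue, too little alone, but a 100 mg pellet of pooled cubes would give 4 × 10⁻¹⁰ A m², measurable with the planned holder subtraction.

I would report about 100 ng of magnetite/maghemite per gram of dry cortex, or 0.1 ppm. This refers to grains carrying remanence at 100 K and assumes 40 A m²/kg. I would apply no correction for the formalin storage.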